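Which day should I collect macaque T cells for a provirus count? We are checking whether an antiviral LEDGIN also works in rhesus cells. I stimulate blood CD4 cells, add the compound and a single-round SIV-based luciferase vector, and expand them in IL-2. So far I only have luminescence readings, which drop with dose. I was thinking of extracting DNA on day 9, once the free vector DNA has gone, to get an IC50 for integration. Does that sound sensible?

Collect around day 3, and again around day 7. LEDGINs can silence proviruses as well as reduce their number. In dividing human primary T cells, reporter-expressing cells appear to be outgrown while silent proviruses remain. By day 9 your control could have lost enough copies to make an effective drug look inactive, whichever PCR you use.

Macaques have Alu repeats, so exclude free DNA with nested Alu-LTR qPCR, validated for rhesus DNA and your vector. Normalize to a single-copy gene, and fit the IC50 to day 3 treated/vehicle ratios. Dividing that day's protein-normalized, vehicle-relative luciferase by the same ratio estimates expression per provirus. Run raltegravir at matched IC50 multiples as a comparator for reduced integration.

For each dose, calculate R = day 7 copies per cell / day 3 copies per cell. If R(dose)/R(vehicle) climbs with dose, late sampling overstates residual integration by that factor.

The human evidence rests on few donors and may not transfer to macaques. Similar R values across doses would show that late collection is acceptable for you.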